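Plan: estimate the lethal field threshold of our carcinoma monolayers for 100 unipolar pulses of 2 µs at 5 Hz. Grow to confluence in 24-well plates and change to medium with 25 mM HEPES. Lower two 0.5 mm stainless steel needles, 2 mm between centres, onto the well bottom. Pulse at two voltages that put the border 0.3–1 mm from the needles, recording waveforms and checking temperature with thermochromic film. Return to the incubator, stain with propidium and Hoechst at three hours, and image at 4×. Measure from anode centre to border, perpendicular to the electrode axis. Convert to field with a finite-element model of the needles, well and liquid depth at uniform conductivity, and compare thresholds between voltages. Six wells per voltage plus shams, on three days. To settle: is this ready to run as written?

For the border to represent a lethal field, the delivered pulses must kill mainly through electroporation, so the fate of their energy and charge matters. Total energized time is only 200 µs, spread over twenty seconds. Assuming roughly 2 kV/cm at the border and a conductivity of 1.5 S/m, local heating is roughly 3 °C even without cooling. It will be greater at the needles, but thermal killing at the border is unlikely, and the film provides a check.

Charge becomes acid, base and dissolved metal at the electrodes. A few amperes would pass roughly half a millicoulomb, producing at most about five nanomoles of acid. Each microlitre of medium contains 25 nanomoles of HEPES, and a few microlitres surround each needle within the border. Chemical injury should therefore stay close to the metal, as should scraping from needle placement.

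The affected cells can reseal, remain permeable or detach. Three hours allows most reversibly porated cells to exclude propidium again. Dead cells that float away leave a bare area inside the lesion, but the edge of the surviving sheet remains visible with Hoechst, and shams show purely mechanical loss. Some cells may die later, so the result describes death at three hours, which is a reasonable defined endpoint.

Converting distance to field could mislead in tissue, where electroporation changes conductivity. Here the monolayer is only micrometres thick and nearly all current passes through the overlying medium, making uniform conductivity appropriate. The model includes the well and liquid depth, and recorded waveforms supply the delivered voltage. Although the field falls steeply near a needle, 4× imaging resolves the stated distances adequately. Agreement between voltages will further test whether the border follows one field value at different positions.

The plan is ready to run as written. The risks from heating, electrolysis, detachment and modelling all appear small, and confidence in that judgement is fairly high.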